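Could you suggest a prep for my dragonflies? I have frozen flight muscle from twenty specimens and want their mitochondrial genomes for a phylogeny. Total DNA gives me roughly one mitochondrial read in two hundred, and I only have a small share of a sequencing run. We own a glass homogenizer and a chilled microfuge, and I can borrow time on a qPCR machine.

Most people would clear the homogenate at 1,000 × g and sequence the next pellet. However, nuclear DNA can survive that clearing, leaving a 6,000 × g pellet no richer than whole muscle.

After clearing, spin at about 6,000 × g, set that pellet aside, and **harvest mitochondria from the supernatant at 13,000 × g**. Allow 10 minutes at 4 °C each time.

That setting comes from one moth species, so try middle spins of 2,000–8,000 × g. Pick the one whose final pellet has the highest mitochondrial-to-nuclear qPCR ratio and enough library DNA.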